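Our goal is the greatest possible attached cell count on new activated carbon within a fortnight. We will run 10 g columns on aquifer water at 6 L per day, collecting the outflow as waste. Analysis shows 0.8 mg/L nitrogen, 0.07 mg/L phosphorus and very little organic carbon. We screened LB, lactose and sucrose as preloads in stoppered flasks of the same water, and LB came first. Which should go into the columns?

Picking the flask winner ignores how minerals accumulate under flow. A flask provides concentration × volume, so sugar-fed growth soon stalls and nutrient-rich LB leads. A column provides concentration × flow × time. Dividing by your bed mass gives 3.8 mg nitrogen and 0.34 mg phosphorus per gram in eight days. Adsorbing 24 mg sucrose per gram creates demands of only about 1.2 and 0.26 mg. Both are met, so choose sucrose, which stays bound and can yield several times more biofilm. Harvest near day eight, as the gain later fades.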